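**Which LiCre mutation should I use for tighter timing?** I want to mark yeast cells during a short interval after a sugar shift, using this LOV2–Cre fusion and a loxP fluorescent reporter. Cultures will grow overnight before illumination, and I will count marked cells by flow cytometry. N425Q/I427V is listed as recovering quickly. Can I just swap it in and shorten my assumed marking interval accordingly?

**Best answer:** N425Q/I427V has pronounced dark activity in LiCre, so cells risk being permanently marked overnight. Fast and slow mutations often do this, perhaps by destabilizing LOV2's dark fold. T418S still switches, but its inferred deactivation is at most about twice as fast, against over tenfold for isolated LOV2 in a different assay.

Reports from different groups disagree, so run several mutants and the parent through your protocol with and without light. Exclude any that leak or don't respond, and compare the others at different pulse periods and duty cycles. Keep the parent unless one clearly improves your timing.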